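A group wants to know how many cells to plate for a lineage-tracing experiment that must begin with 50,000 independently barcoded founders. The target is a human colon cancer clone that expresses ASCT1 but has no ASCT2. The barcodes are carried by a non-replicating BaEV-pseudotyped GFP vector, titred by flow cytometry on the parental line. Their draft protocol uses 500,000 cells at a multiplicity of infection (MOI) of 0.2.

Successful entries occur approximately independently, averaging r × MOI per cell, where r is efficiency relative to the titration cells. Poisson statistics leave exp(−r × MOI) untransduced, so the positive fraction is f = 1 − exp(−r × MOI). The draft assumes r = 1, but the titre mostly reflects ASCT2. Human ASCT1, although good at fusion, can give r around 0.001 or lower, leaving perhaps 100 founders. Therefore, measure background-subtracted f on this clone at the intended dose and plate 50,000/f cells, or switch to VSV-G and titre again.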